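Anyone using a methanol-inducible promoter in Pichia yeast would expect a blank colony blot without methanol. A strong secretor can nevertheless stain fully, probably because a little expression persists, protein builds up on the membrane and the stain saturates. In general, a fraction of normal activity can produce an entirely normal-looking result.

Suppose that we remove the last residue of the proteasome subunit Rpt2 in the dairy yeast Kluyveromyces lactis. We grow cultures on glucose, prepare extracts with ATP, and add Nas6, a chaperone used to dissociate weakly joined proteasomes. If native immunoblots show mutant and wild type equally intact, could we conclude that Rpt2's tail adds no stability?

Both designs trust an unverified off state, whose leftover activity could erase the contrast.

| Colony blot | Proteasome test |
|---|---|
| Methanol withheld | One docking residue removed |
| Probable leaky expression | Possible binding by the remaining two |
| Fully dark patch | Fully assembled particles |
| "Methanol is irrelevant" | "The tail is irrelevant" |

The conclusion would therefore be unsafe. In Saccharomyces cerevisiae, single-residue deletions expose the roles of the Rpt3 and Rpt5 tails but miss Rpt2's weaker one, which appears when all three motif residues go. Whether K. lactis behaves likewise needs testing. Build the three-residue deletion, confirm that enough 26S remains, as it does in S. cerevisiae, and compare both alleles with wild type at 0, 0.1 and 1 µM Nas6.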